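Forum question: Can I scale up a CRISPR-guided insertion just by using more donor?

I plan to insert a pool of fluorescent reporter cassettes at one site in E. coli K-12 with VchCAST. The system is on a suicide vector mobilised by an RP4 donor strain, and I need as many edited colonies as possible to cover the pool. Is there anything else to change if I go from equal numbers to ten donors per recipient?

Best answer: Change the vector first. Standard suicide vectors lack entry exclusion, the block to repeated mating. At 10:1, RP4's transfer machinery sharply reduces the recipients that form colonies, probably by killing them, so you can end up with fewer edits. Put the exclusion gene trbK between the transposon ends, with promoter BBa_J23108 and a ribosome-binding site designed for 50,000 units in the De Novo DNA calculator. This protects recipients and raises VchCAST yield in E. coli. Then mate at 10:1 and count edited colonies per mating, because percent edited hides lost cells.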